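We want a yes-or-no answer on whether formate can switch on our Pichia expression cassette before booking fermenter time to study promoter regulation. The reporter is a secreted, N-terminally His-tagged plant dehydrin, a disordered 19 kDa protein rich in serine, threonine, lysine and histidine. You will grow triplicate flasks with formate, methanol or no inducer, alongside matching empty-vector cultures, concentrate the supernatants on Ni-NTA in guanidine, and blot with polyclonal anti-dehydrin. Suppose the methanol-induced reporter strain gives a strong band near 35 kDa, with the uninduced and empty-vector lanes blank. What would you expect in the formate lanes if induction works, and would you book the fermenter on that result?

The methanol lane tells you where to look. A 19 kDa dehydrin running near 35 kDa is unsurprising, because disordered, hydrophilic proteins bind SDS poorly and Pichia can O-mannosylate secreted proteins rich in serine and threonine. A host protein that binds nickel and cross-reacts with the antibody would also appear in the methanol-treated empty-vector culture, which is blank. The band is therefore your reporter, and you need not explain its mobility to use it.

If formate works, you should see a band at about the same position in the reporter flasks and none in the matching empty-vector flasks. It may well be fainter, since formate supports little growth, and a modest shift or smear from altered glycosylation would not change the reading.

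The most plausible false positive is derepression as the previous carbon source runs out. However, the no-inducer cultures undergo that too, and they are blank. Formate consumption can also raise the pH and so alter proteolysis, but to mimic induction it would have to rescue basal product that is otherwise lost completely. That is unlikely when the methanol cultures accumulate a strong band. Lysis is a similarly poor explanation, because it would require a substantial uninduced pool of a protein that these cells evidently secrete. Capture in guanidine and polyclonal detection also make differences in folding or epitope exposure unlikely to produce an all-or-nothing result.

Secreted protein would be an indirect measure of relative promoter strength, but you only need to know whether the cassette switches on. A band near 35 kDa across the formate triplicates, with those controls blank, carries little risk of being anything other than induction, and I would book the fermenter on it.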